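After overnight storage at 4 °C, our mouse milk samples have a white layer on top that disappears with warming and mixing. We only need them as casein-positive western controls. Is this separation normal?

Yes, that's normal. The white layer is cream, which rises and firms up in the cold, and mouse milk is very rich in fat. Since it disperses with warming and mixing, your samples are fine as casein controls.

For cleaner lanes, I'd skim them first:

1. Mix the milk, dilute it about 1:10 in PBS, and spin at 2,000 to 3,000 × g for 10 to 15 minutes at 4 °C. Avoid hard spins, which pellet casein micelles.
2. Pipette the liquid from beneath the fat into a fresh tube. It should still look cloudy.
3. Heat in reducing sample buffer at 95 °C for 5 minutes and start with about 0.1 to 1 µg of protein, because casein easily swamps neighboring lanes.
4. Freeze the rest in single-use aliquots at −80 °C.

Block with BSA, since casein antibodies can cross-react with dried milk.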